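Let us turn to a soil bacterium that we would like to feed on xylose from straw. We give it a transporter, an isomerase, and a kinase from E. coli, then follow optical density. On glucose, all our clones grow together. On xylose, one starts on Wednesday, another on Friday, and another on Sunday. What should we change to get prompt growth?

You may want stronger expression, but those staggered starts suggest mutants escaping something harmful, and you could be turning up the harm. The AraE transporter can cause such trouble in xylose-engineered Pseudomonas taiwanensis on arabinose, even in single copy. So retest isolates from separate late cultures and sequence their cassettes. Repeated knockouts point to a gene to omit. Missense changes call for a deletion to see whether it is needed. Evidence across labs is mixed, so check your own host by rebuilding the change in the parent and matching both lag and rate.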